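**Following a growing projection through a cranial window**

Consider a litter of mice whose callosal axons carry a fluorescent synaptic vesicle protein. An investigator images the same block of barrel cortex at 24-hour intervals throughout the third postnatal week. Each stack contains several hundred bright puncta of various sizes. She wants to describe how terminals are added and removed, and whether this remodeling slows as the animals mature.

Position cannot establish a young punctum's identity overnight, because puncta of all sizes migrate, divide and fuse within minutes. Matching across days therefore exaggerates both addition and removal, even after size filtering. Since travel declines with age, the error can also imitate maturation.

Daily stacks should supply density, the count divided by the volume, and its net percentage change, plotted for each field. Individual behavior requires movies at each age, with stacks 30 seconds apart for up to half an hour. From these, report the fraction moving within a fixed window, and splits and merges per punctum per minute.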